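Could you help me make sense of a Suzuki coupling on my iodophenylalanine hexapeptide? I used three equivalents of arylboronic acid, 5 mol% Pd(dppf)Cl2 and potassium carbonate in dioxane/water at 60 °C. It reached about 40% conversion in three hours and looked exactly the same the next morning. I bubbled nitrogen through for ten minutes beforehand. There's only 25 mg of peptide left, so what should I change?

My best bet is that the catalyst died, so I would use more palladium with a better ligand and degas more thoroughly. These are the causes worth considering, likeliest first.

1. The palladium was deactivated. At this scale, 5 mol% is easily lost to residual oxygen or binding by the peptide, especially through Met, Cys, His or a free amine. Use 10–20 mol% XPhos Pd G3, sparge the solvents for 20–30 minutes, and add them to solids already under nitrogen.
2. The boronic acid ran out. Warm aqueous base causes protodeboronation, particularly with 2-heteroaryl and ortho-fluorinated partners, while oxygen produces phenol and homocoupled biaryl. Add it in portions or use the pinacol ester, and drop to 40 °C.
3. The mixture became too acidic or the peptide precipitated. TFA counterions consume base, so check that the pH is around 9–10. If you see gum or cloudiness, replace the dioxane with DMF.

First confirm by LC-MS that the remaining peptide is still the iodide, since deiodinated material is 126 Da lighter and cannot react. If you still have the stalled mixture, take three small portions under nitrogen and add fresh catalyst to one, boronic acid to another and both to the third. Whichever restarts within two hours at 60 °C tells you what was missing. Otherwise, run these comparisons on 1 mg portions of peptide.

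For the next attempt, try 1–2 mg at 5–10 mM with 20 mol% XPhos Pd G3, three equivalents of boronic acid and five of potassium phosphate in 3:1 dioxane/water at 40 °C. Dispense from stock solutions and sample at one and three hours, adding another two equivalents of boronic acid if it slows. If that fails and the peptide is water-soluble, try palladium acetate with sSPhos in aqueous acetonitrile.

Keep the original mixture, because preparative HPLC should recover both product and unreacted iodide. Treat it with a thiol scavenger first to remove palladium.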